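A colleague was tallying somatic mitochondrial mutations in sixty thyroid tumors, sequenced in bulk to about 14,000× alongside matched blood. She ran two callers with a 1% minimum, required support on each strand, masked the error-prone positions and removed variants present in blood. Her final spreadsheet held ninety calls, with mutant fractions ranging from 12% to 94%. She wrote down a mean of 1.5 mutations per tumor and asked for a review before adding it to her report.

Rejecting this mean because the callers were set to 1% would be a mistake. That setting causes trouble when it admits a mass of calls between 1% and 5%. In that range, systematic errors, sometimes recognizable by surplus T>G changes, can get through deep coverage, caller agreement, strand requirements and normal subtraction. One would then fall back to 5% unless the lower calls had a convincing spectrum.

Her lowest call, however, is at 12%. Nothing in the total comes from the doubtful range, and raising the minimum to 5% would return the same ninety variants. There are no low bins to examine and no reason to order new libraries on this account.

The routine calculation stands. She should divide the ninety calls by all sixty tumors, including those with no mutations, which gives the 1.5 she wrote. Alongside it, she should show the distribution of counts and a confidence interval, and state her filters and the observed range of mutant fractions. The figure can go into the report as the detected burden.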